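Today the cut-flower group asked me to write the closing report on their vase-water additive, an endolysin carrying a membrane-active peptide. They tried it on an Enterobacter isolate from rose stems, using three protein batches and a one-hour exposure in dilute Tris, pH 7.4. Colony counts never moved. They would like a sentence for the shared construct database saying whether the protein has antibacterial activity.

Three batches make a bad preparation unlikely, but they all met the cells in the same buffer. I cannot write "inactive" from that. Swapping Tris for HEPES, or raising the pH a little, can uncover substantial killing by such fusions, sometimes only after hours. I cannot predict whether this one will respond, so I have to look.

I will request both buffers at 20 mM, each adjusted to pH 7.4 and 8.0 at 37°C, with washed cells near a million CFU/mL. Beside every enzyme tube goes a storage-buffer blank. We will plate neutralized samples at the start and after 1, 3, 6 and 12 hours. Subtracting log10 treated CFU from log10 matched blank CFU gives the reduction, provided the blank's cells survive.

A drop of at least one log, repeated in three separate cultures, earns the entry "conditionally active." Otherwise I will list what we tried and what we saw. Even a success leaves the vase question open, because flower food is usually acidic and vases sit at room temperature.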